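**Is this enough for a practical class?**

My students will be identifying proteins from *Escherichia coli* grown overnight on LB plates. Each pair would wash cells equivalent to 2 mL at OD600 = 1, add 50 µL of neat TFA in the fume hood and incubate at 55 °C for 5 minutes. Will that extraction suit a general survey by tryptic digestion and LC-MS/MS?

**Best answer:** Yes. The case to avoid is plate-grown *Staphylococcus aureus* DSM 20231, where this treatment kills the cells and gives plausible protein readings but only about a third of the peptide identifications that bead-beating provides. Your class is using *E. coli*, for which TFA is a good choice, so there is no need to compare lysis methods.

Keep the time and temperature as written, since harsher heating can hydrolyse proteins. Have each pair neutralise with 450 µL of 2 M Tris base, plate for inactivation as usual, and carry on to digestion.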